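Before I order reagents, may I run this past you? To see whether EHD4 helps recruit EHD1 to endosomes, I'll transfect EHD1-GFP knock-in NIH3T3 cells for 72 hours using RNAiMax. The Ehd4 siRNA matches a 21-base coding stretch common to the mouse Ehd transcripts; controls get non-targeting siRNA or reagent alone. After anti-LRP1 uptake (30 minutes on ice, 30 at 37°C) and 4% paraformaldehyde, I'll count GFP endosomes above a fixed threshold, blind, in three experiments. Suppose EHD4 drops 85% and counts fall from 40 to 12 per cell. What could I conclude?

You couldn't conclude that EHD4 recruits EHD1, so I'd change that siRNA before ordering. If its target is common to the mouse Ehd transcripts, then it's in Ehd1 too, and your knock-in message still carries that coding sequence. You'd be silencing your own reporter, along with EHD2 and EHD3.

Let me think about what that does to the counts. Over 72 hours, EHD1-GFP could fall about as far as EHD4 does. Endosomes would get dimmer and slip below your fixed threshold, so 40 could become 12 even if recruitment worked perfectly. Neither control would reveal that, because both leave the reporter intact, and the 85% drop in EHD4 says nothing about specificity.

I'd order two independent siRNAs against sequences unique to Ehd4, perhaps in its 3′ UTR, and blot to confirm that total EHD1-GFP is unchanged. Then measure endosomal GFP relative to whole-cell GFP, using an independent endosome marker. If that ratio falls, and siRNA-resistant EHD4 restores it, you'd have good evidence that EHD4 helps recruit EHD1.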